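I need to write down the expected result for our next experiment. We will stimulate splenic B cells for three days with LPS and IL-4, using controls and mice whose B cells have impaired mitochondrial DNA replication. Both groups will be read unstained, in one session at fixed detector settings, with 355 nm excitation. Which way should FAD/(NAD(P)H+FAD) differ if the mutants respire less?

Day-to-day instrument variation would worry most people, but one session at fixed settings removes it.

My first answer is that NADH backs up and the ratio drops. Yet that imagines a fully working cell whose respiration suddenly stops. When a fault is present throughout a change of state, the system may never reach the condition that the prediction starts from, and it probably develops workarounds along the way.

The change of state here is activation, which normally raises NAD(P)H. Reasoning alone won't give me the outcome, but it is known that such mutants can remain close to resting NAD(P)H, with FAD unchanged or higher. Nuclear-encoded succinate dehydrogenase might contribute to the FAD signal, though that is unproven. Had I predicted a drop, a rise could persuade me that the mutation wasn't working.

So I'll write that the mutant ratio may well be higher despite lower respiration, that other groups' results are mixed, and that our own controls must establish direction and size. I'll add resting cells of each genotype and plot the two signals separately. Aliquots will equilibrate for 45–60 minutes with and without glucose, and after the baseline they will get oligomycin, titrated around 10 µM. The more useful prediction is that control NAD(P)H should rise to a plateau while mutant NAD(P)H scarcely responds. If so, I'll confirm the defect by oxygen consumption.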